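Seeing the enzyme mix USER II cut free sequencing adapters in buffer, you might assume that it will cut them just as well in the mixture where they were joined to DNA. It manages only a small fraction until that mixture is purified, probably because something left over inhibits it. Performance on clean material is no promise of performance in a real sample.

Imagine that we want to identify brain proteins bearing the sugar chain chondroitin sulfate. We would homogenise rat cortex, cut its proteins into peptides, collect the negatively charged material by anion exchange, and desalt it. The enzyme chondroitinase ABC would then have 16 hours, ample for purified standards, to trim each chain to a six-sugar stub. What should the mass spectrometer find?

Once again, conditions proven on something pure are being trusted in a mixture that may slow the enzyme. The standards resemble the free adapters, and the likely leftovers are DNA and RNA, which are also negatively charged. When collected this way from culture medium, they inhibit chondroitinase so much that eight-sugar stubs can dominate. Brain may behave similarly, in which case a six-sugar search would miss real attachment sites.

To find out, give half the desalted sample the nuclease benzonase for two hours at 37 °C, heat it, and wash out the fragments by ultrafiltration before trimming. Search both halves for longer stubs as well, especially those 379.1115 or 459.0683 daltons heavier, and keep the nuclease step if their share falls.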